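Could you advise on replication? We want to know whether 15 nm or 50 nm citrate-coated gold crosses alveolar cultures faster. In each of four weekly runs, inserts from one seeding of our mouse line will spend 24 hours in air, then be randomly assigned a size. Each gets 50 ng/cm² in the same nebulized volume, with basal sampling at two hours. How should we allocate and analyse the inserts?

An early readout at equal dose per area makes me ask what else separates the groups, since any systematic difference feeding the measurement can pass for the effect being sought. When two cell lines are compared, one may carry much deeper surface liquid, diluting the particles and lengthening their route, so that its cells look slow.

That requires the groups to start with different layers. Yours come from one seeding, share their time in air, and are randomized before receiving equal volumes. Variation in depth will add scatter without favouring either size.

Go ahead with an ordinary blocked design. Use, say, three inserts per size in every run, and express basal gold as a fraction of the deposited dose. Average within each size and run, then compare the four pairs of means and report the difference with its confidence interval.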